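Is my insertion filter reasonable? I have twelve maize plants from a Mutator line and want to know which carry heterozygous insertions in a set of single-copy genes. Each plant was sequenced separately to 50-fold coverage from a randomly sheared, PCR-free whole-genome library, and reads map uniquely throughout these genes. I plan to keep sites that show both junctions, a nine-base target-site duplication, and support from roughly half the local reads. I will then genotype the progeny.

Best answer: Yes, use that filter. Those requirements lose real insertions when libraries are amplified outward from the transposon, because each junction has its own efficiency and the differences compound over many cycles. One end can vanish entirely, so you would accept either end and rely on agreement between independent tissue samples.

Your libraries are PCR-free, however, and your flanks map uniquely. At this depth, both junctions should appear and the read fraction should roughly reflect dosage. Allow for ordinary sampling noise around one half, and go on to the progeny.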